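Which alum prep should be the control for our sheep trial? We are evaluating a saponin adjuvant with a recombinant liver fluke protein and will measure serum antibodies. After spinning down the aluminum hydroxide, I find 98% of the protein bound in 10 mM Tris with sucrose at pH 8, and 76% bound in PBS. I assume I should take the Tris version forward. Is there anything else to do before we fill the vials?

Picking the 98% prep could make you credit saponin with an advantage that really comes from a weak control. Aluminum hydroxide in nearly salt-free buffer can hold almost all the antigen and still immunize poorly. Your PBS prep might even beat it. The most useful change is to add a Tris candidate with near-physiological salt.

1. Work out the ionic strength in the finished vial: I = ½Σcz², with c the concentration and z the charge of each ion. Your Tris gives about 5 mM and sucrose gives none, whereas physiological saline gives about 150 mM. Count the adjuvant's volume, since an equal volume of gel in water halves your salt.
2. Make a prep that ends up at 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8. Keep PBS as an alternative, although phosphate competes with protein for the surface.
3. Repeat the spin-down in each final buffer, and test folding with a conformation-sensitive antibody. Your 76% is acceptable. Binding below about a fifth would worry me, as would precipitated protein.
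4. Mix and hold every batch for the same times. Check settling or particle size for consistency, without aiming for a particular size.
5. Run a pilot with aluminum fixed and three antigen doses covering a hundredfold range. Include the unsalted prep if you want to measure what salt does. Pick by antibody response across doses, backed by a functional assay if you have one. If the budget allows only one alum group, take Tris with NaCl.
6. Verify that your control outperforms protein alone, and compare it with saponin after each immunization, because a tie can become a gap after another boost.

The direct evidence is limited to one antigen in mice, so treat 140 mM as a starting value for sheep. Salt screens particle charge and encourages clumping, but that explanation for better responses is unproven.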